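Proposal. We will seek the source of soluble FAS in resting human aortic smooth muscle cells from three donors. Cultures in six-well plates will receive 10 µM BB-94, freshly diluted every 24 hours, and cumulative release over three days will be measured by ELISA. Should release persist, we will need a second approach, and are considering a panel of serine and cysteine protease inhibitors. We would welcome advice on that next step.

Review. Many readers will ask whether one dose can last three days, but you already renew it daily. My concern is the branch point, where a whole enzyme family is dismissed because gradual accumulation survives one compound. Persistence is informative only if the treatment really removed that family's contribution, which a dosing schedule cannot establish.

For FAS in resting vascular smooth muscle, expect a weak response to BB-94, and to GM6001 too, despite substantial dependence on ADAM17. Incomplete inhibition, an inaccessible cleavage compartment and indirect effects of depletion are all possible explanations, and none is established. Your fallback would send you searching other families with a real contributor already discarded.

Please state that a negative drug result leaves ADAM17 open, and make stable depletion the next step. Use at least two lentiviral shRNAs against a non-targeting control, with three biological replicates and western blots on the first and last days of collection. Add separate overexpression of TIMP-1, TIMP-2 and TIMP-3, monitoring caspase-3, since a response confined to TIMP-3 would strengthen the assignment. If both shRNAs lower FAS release per cell, pursue ADAM17 whatever BB-94 does.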